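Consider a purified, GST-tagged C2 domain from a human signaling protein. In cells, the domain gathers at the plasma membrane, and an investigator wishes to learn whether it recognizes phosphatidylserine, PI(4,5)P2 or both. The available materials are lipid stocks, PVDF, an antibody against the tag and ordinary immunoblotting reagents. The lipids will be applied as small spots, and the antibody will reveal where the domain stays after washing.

In this assay, blocking and binding should take place in one step. The immunoblotting habit of blocking beforehand can make a true ligand appear negative. One unproven explanation is that blocking proteins, given a head start, shield head groups that project less than about 1.5 nm.

Apply 0.5–1 µL spots spanning 0.01–10 mg/mL and let them dry for 30–60 minutes. Freshly dissolve BSA to 3% in PBS containing 0.1% Tween 20 (PBST), add the domain at 1–5 µg/mL, and only then immerse the dry membrane. Rock for 90 minutes at room temperature. Follow with one hour each of primary and HRP-conjugated secondary antibody in blocking buffer. Give four ten-minute PBST washes after every incubation, and detect by chemiluminescence.

Solvent, nonbinding lipids, GST alone and an established binding pair serve as controls, and new interactions require confirmation with liposomes. The benefit rests on limited evidence and can be checked by running both orders with matched protein incubations and a shared exposure. Western blots should still be blocked first.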